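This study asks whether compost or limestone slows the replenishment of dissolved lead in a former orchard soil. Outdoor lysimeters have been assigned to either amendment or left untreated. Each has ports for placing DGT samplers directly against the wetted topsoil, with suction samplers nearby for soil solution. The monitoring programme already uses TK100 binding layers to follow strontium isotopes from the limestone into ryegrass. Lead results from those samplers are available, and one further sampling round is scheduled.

**Primary outcome.** Treatments will be compared on the lead resupply ratio R obtained with Chelex samplers, which will be added in the remaining round. The existing results cannot settle the question. TK100 exchanges protons for cations and appears to release sorbed lead, inflating R by a factor of about three to ten. Weak buffering seems to make this worse, so an amendment that improves buffering could look effective simply by shrinking the artefact.

**Deployment.** Every lysimeter will receive both resins in separate ports for the same 24 hours, at equal depth and moisture. Limed units will be included because carbonate does not assure protection. Soil solution will be collected on the same occasion.

**Calculation.** Accumulated mass will be M = ce(Vlayer + Veluate)/fe, where ce is eluate concentration, the volumes refer to binding layer and eluate, and fe is the recovery specific to the resin and eluate fraction. We will then compute cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D at soil temperature, window area A and duration t. Finally, R = cDGT/csolution.

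**Interpretation.** Chelex will govern wherever TK100 clearly exceeds it, and ratios near 0.2 will be classed as limited resupply. A ratio above 1 that survives checks for measurement error will be attributed to mobilization. Lower ratios will not be presumed free of it. Earlier, unpaired TK100 values will appear only as upper bounds, with no conversion factor applied.

**Mechanism.** Acidification at the soil interface has not been confirmed directly. We will therefore record pH at the sampler faces and in bulk soil, and determine acid buffering for each treatment.

**Secondary outcomes.** TK100 will supply the strontium data, since competing cations appear to displace strontium from Chelex. Those data will be used to predict ryegrass isotope ratios, but not tissue concentrations. Lead isotope ratios will be checked between resins because the orchard may contain lead from several sources.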